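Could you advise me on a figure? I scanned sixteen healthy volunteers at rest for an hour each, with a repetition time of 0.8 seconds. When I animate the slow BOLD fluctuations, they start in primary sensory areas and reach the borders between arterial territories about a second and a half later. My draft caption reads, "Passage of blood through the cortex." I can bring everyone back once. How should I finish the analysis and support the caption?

That caption would credit travel with a delay that probably arises mostly on the spot. Arterial arrival varies across healthy cortex by about half a second, but vessels differ by seconds in how quickly they respond. Watershed areas may be slow because their small vessels are sparser. Even a simultaneous neural or blood pressure change could produce your movie. Laboratories disagree on this and direct support is narrow, so test it in your volunteers.

First, rebuild the resting map. Filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find the shift τ within ±6 seconds that maximizes corr[voxel(t+τ), reference(t)], with mean gray matter as the reference. Keep peaks above about 0.3, after confirming that cutoff against a null that accounts for autocorrelation and scan length. Otherwise, noise can draw convincing routes.

Spend the return visit on the most telling experiment. Show a wide-field reversing checkerboard for 6 seconds, followed by 24 seconds of rest, repeatedly. Compute lags against the mean of the activated region. Visual neural latencies differ by under a tenth of a second, so this trigger is effectively synchronous.

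Next, run spatial followed by temporal independent component analysis on your resting hours, and compute lags against each network's own signal. Expect little information from small networks with narrow lag ranges.

Center every map and correlate it with the global one over shared voxels. Fisher-transform the correlations and test them across volunteers. Be wary of composites whose network offsets were fitted to the global map, since that builds in agreement.

If the maps match, write "Lags most likely reflecting regional differences in hemodynamic response timing." Add that lag cannot fully separate response from arrival, and that transport still matters in draining veins. Should you pursue neural propagation, subtract the global lags first as an approximate correction. Regressing out the global signal, even shifted voxel by voxel, leaves the delays that networks carry.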